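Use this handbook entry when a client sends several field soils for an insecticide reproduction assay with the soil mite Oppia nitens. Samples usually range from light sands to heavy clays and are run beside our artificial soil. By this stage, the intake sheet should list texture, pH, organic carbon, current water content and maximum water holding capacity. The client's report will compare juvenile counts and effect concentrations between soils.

1. Measure the matric potential of artificial soil at 55% of capacity, expecting about −40 hPa (pF 1.6). Use this for every soil, because suction governs water availability. Applying the usual 40–60% throughout can leave fine soils around −1,600 hPa even at the upper limit.

2. Pack triplicates as in the assay, since packing changes pore sizes. Saturate them, equilibrate them at the target on a suction table, and oven-dry them to obtain gravimetric content w.

3. Calculate the addition as dry mass × (w − current content), counting dosing liquid. Accept and log results around 65–80% of capacity, because natural soils often need that much.

4. Mix in the insecticide before the final watering of each vessel, as working wet soil compacts it.

5. Check mite-free vessels after two days, once water has spread, and stay within 10% of w.

6. Compare controls across soils, because this target is borrowed from limited earthworm evidence. Report carbon and pH too, since equal suction does not guarantee equal toxicity.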